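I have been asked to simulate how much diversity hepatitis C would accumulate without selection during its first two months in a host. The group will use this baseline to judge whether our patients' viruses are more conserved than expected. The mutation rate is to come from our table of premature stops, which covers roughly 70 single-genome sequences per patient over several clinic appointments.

An inflated rate would raise my baseline and make ordinary diversity look constrained. Since defective genomes can propagate, I need to count how often stops originated. First I'll screen for APOBEC3 editing and give any affected sites their own rate, merging repeats there only with evidence of descent. Elsewhere, coincidence is negligible among 70 genomes, so I'll pool each patient's appointments and count identical stops once. That total, N, goes into μ = 3N/T, where T sums possible stop-creating substitutions over every genome, duplicates included. I'll simulate across its Poisson interval.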